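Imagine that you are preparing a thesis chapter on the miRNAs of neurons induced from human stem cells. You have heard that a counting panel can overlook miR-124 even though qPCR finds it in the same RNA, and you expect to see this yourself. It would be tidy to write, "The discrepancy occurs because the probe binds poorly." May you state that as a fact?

No, you may not. The miss is real, but its cause is unknown. What you can explain is the consequence: leave out a miRNA that qPCR suggests is dominant, and all the remaining shares swell.

So run qPCR for what biology predicts, plus two or more anchors that both platforms see clearly. Multiply each anchor's counts by 2^(anchor Cq − target Cq), average, and recalculate the shares. You are assuming near-doubling and comparable responses, so calibrate with synthetic standards before claiming percentages. In your chapter, call the value a qPCR-derived estimate and the discrepancy unexplained.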